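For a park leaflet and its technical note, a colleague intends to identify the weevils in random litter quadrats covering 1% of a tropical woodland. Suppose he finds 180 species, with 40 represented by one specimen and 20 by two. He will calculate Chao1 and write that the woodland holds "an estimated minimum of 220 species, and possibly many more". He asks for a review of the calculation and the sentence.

The plan is sound as written. A survey of this size does go wrong when someone extrapolates a logseries to a regional total and takes its standard error from Fisher's variance. With 1% of a species-rich region sampled, the real standard error is about three to five times the stated one, and the area-based variance is needed.

Your colleague is claiming only a minimum, however, and Fisher's variance appears nowhere in his calculation. Chao1 is designed to estimate a lower bound. Under a logseries at this sampling fraction, it falls about a third to a half short of the true richness. That would make it a poor estimate of the total, or a poor check on one, but it agrees fully with "possibly many more".

He can proceed in the ordinary way.

1. Pool the quadrats and count the specimens of each species, keeping raw counts rather than densities.
2. Record the observed species, s, the number seen exactly once, f₁, and the number seen exactly twice, f₂. Recheck the identifications of these rare specimens, since they determine how many species are added.
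3. Calculate Chao1 = s + f₁²/(2f₂). On the supposed counts, this is 180 + 1,600/40 = 220.
4. If no species turns up exactly twice, use s + f₁(f₁ − 1)/2 instead.
5. In the technical note, give the sampled area, the woodland area, the number of specimens and the three counts from step 2, so that readers can repeat the sum.
6. Keep the word "minimum" wherever the figure appears, including captions and headlines, and distinguish the 180 species actually found from the estimated 220.

He has no need to fit an abundance model or add a different variance to support this claim. Approve the calculation and print the sentence unchanged.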